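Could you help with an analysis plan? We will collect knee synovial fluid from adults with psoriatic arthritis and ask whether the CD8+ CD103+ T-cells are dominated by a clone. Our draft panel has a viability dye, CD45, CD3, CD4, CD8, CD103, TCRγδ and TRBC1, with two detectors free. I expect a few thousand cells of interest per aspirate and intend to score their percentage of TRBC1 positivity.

Your signal arises because each αβ T-cell builds its receptor with one of two constant regions, TRBC1 or TRBC2. Your antibody detects the first and leaves the second to be inferred from a lack of staining. With mature human T-cells, this approach can also yield an artefactual dim subset, which establishes neither clonality nor isoform. Counting it on either side could change your answer, so guard against it in joint fluid as follows.

1. Use a free detector for anti-TRBC2 in the same tube.
2. Include normal blood, and retitrate if its two isoforms separate poorly.
3. Select live CD3+ CD8+ CD103+ cells lacking TCRγδ before looking at either isoform. Keep at least 200 events.
4. Display the isoforms against each other and calculate the TRBC2-positive count over the TRBC1-positive count.
5. If surface staining is weak or missing, repeat with both TRBC antibodies added after the other surface stains, fixation and permeabilisation.

Score ratios above 5.7 as TRBC2-restricted, those below 0.18 as TRBC1-restricted, and those between as polytypic.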